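An αSMA reporter is supposed to light up activated fibroblasts so that they can be sorted from injured mouse hearts. Early after injury, it misses most cells containing the protein, probably because fluorescence lags. Agreement is good later, but early comparisons are diluted.

A reporter in human neural grafts has the opposite timing problem. Progenitors glow, but some go dark as they become neurons, so recordings from bright cells possibly understate maturity. For both, good coverage at one moment says little about another.

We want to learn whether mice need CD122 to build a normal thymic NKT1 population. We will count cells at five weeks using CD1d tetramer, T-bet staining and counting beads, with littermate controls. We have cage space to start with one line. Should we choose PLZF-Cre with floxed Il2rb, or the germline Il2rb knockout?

One option depends on a change spreading through a population while its members are developing. Any that pass the critical step before being reached will function normally and weaken the apparent effect.

| Part | Heart | Graft | Thymus |
|---|---|---|---|
| Tool | Activation reporter | Graft reporter | PLZF-Cre |
| Cells missed | Many early activated cells | Some neurons | Cells retaining CD122 |
| Possibly understated | Expression differences | Maturity | Need for CD122 |

These cases share a pattern, though only in the thymus can a successfully modified cell keep working on old protein. The conditional line would make CD122 look unnecessary.

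Choose the germline knockout. PLZF-Cre leaves numbers, stages and subsets roughly normal, probably because it deletes Il2rb late and partially and leaves receptor behind. Keep your harvest within four to six weeks to limit autoimmunity, confirm that conventional thymocyte development is intact, and compare absolute numbers. A germline defect will not prove a cell-intrinsic role. If you later add a conditional line for that purpose, measure deletion and CD122 at every stage, and predict its phenotype from when the protein disappears.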